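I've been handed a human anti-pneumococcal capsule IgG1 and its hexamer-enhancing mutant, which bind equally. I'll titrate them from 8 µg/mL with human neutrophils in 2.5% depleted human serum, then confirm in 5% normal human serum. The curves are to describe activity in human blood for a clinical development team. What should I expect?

A potency gap measured with one species' complement can mislead when it's carried to a different host, because the antibody has different partners there. This very assay can oversell a mutant for mouse work: a parent that's weak in human serum can still protect mice, possibly through better use of their complement.

But that needs a change of species, and my question concerns people. The complement on my plate is the relevant kind, so a weak parent would be a real finding.

I expect the mutant to lead, perhaps widely. I'll run the human sera as planned, with the usual no-antibody, irrelevant-IgG1 and heated controls, and report the concentration ratio at equal uptake, or a lower bound if the parent never gets there.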